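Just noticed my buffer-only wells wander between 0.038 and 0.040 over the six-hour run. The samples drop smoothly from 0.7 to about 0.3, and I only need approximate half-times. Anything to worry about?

No, a wander of 0.002 is ordinary plate reader noise. It's only 0.5% of your 0.4 drop, so it won't matter for approximate half-times.

Subtract the average blank, about 0.039, and read the times off the curves. Just use one definition throughout, since half the starting OD falls at a raw reading of about 0.37, whereas halfway through the observed drop is about 0.50. The first is safer if the curves are still falling at six hours.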